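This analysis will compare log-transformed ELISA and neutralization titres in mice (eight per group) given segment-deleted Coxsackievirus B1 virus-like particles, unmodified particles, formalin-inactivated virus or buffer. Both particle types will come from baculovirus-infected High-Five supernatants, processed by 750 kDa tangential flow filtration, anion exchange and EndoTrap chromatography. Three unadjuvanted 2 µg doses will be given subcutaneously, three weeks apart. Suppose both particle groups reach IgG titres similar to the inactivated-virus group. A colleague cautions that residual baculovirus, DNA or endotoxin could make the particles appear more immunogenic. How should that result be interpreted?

I'm picturing what a dendritic cell meets after each injection. Within minutes to hours, repetitive particles about 30 nm across drain to the lymph node, where they also cross-link B-cell receptors efficiently. Three 2 µg doses should produce substantial IgG without extra help.

Would contaminants arrive alongside them? Baculovirus can act as an adjuvant, and the 750 kDa membrane would retain it. But it then meets the anion exchanger, where baculovirus and DNA generally bind strongly and can be separated from small capsids. Endotoxin should start low in clean insect culture, and EndoTrap lowers it further. To explain the match, the remaining traces would have to raise titres severalfold even after two boosts. I think that is unlikely, although gp64, DNA and endotoxin assays on the final lots would document clearance.

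I also wonder what shape the B cell sees. Empty capsids can expand during storage or at body temperature and still elicit binding antibody while losing neutralizing epitopes. That wouldn't invalidate the IgG result, and the planned neutralization assay addresses it.

I would read the result as showing that both particle preparations elicit binding IgG comparable to inactivated virus on this schedule, with contaminants an unlikely main cause. I would judge functional equivalence from the neutralization titres.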